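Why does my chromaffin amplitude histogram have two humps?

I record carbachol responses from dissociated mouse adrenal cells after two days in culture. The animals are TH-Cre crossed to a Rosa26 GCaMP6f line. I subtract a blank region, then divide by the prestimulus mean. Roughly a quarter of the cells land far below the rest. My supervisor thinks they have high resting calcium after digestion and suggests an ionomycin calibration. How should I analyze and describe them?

First find out whether those cells simply contain very little GCaMP. TH-Cre can produce uneven labeling, and Rosa26 does not guarantee otherwise.

Your blank region removes background but leaves each cell's autofluorescence, A. With resting indicator fluorescence G and true fold change R,

measured F/F0 = 1 + (R − 1) × G/(G + A).

Expression drops out only when G is much larger than A. GCaMP6f is faint at rest, and ratios in barely visible cells can be about seven times smaller.

1. Make a scatterplot of peak F/F0 versus background-subtracted F0, using only recordings with identical settings. This is the most informative step. High resting calcium should make the low responders bright, whereas weak expression should make them dim.
2. Measure time to peak and half-width, and look at noise and bleaching. Dim, noisy cells that fade but respond with normal timing favor weak expression. If baselines are alike or kinetics differ, test biological explanations.
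3. Stain for GFP and tyrosine hydroxylase to assess expression and identity independently.
4. Image reporter-negative cells to estimate A. Ionomycin alone will not settle things, because autofluorescence inflates F0/Fmax too and can mimic high resting calcium.
5. If dimness accounts for the lower hump, split cells by baseline brightness and give separate counts, amplitudes and kinetics. Call them cells with high or low basal GCaMP fluorescence, consistent with differing expression. Avoid averaging their amplitudes together or concluding that less calcium enters the dim ones.
6. Before your next series, survey labeling in several mice. TH-Cre sometimes reaches only about a tenth of chromaffin cells, while Sox10-Cre can label nearly all. It targets glia as well, so confirm identity if you move to slices.

Support for the brightness relationship is still sparse, the autofluorescence mechanism has not been tested, and the reason for uneven expression is unknown. Your own controls in steps 3 and 4 are therefore worth doing.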